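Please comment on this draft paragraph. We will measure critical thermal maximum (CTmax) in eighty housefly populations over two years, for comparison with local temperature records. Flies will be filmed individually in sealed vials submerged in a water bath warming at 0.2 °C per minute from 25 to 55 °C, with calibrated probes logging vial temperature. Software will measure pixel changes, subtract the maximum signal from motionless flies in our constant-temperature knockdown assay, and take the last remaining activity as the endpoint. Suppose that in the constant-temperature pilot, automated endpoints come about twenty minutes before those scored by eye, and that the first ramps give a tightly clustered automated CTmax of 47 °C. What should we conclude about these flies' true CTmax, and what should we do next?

Twenty minutes at 0.2 °C per minute is 4 °C, which tempts me to correct 47 to 51 °C. But that lag came from flies failing slowly at one temperature, probably with twitches too faint for the software. Injury accelerates steeply on a ramp, so the lag should shrink. I cannot transfer the correction.

Can I at least call 47 °C a lower bound? That requires the last detected movement to come from a fly that has not yet collapsed. A fly in this vial runs about, loses coordination, falls, twitches and goes still. It then stays on camera while heating continues to 55 °C. From general physiology, I expect overheated muscle to contract as heat rigor sets in, drawing in legs and shifting wings. The software would count that as activity, and the last event wins.

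Would the subtraction remove it? The baseline comes from motionless flies at constant temperature, which need not have been undergoing any such contraction, so I cannot rely on it. Nor does tight clustering reassure me, because a physical change in muscle could be more uniform than behavioural failure. Eighty populations might then look alike whatever their climates.

Thermal lag is a poor explanation because the probes log vial temperature. Bubbles or condensation could add late signals, though I would expect more scatter, and the footage would reveal them anyway.

So the error could run in the opposite direction from the pilot. I think overestimation is a serious risk, although 47 °C is plausible enough for a housefly that the number alone cannot settle it.

I would next have the existing ramp videos scored blind for loss of coordinated movement, then inspect what moves at each automated endpoint. I would also ramp flies freshly killed without heat, whose muscle should still be able to stiffen. A signal near 47 °C from those would expose the artefact and justify ending the measurement before that late burst.

The paragraph should say that true CTmax is still undetermined, may be below 47 °C, and will be validated on ramps before the survey begins.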